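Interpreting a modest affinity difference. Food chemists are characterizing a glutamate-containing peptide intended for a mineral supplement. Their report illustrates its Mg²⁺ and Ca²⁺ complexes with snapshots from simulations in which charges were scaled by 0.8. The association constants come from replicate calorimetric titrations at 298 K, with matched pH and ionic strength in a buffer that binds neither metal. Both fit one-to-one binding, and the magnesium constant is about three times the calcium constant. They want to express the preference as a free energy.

A binding free energy inherits the errors of whatever produced it. When it comes from simulations that scale both metals by 0.8, calcium can bind carboxylate too weakly, and magnesium gains an artificial advantage near 3 kJ/mol. Such calculations call for tuning each ion against acetate first.

These constants, though, were measured by calorimetry. The simulations supplied only pictures, so their charge factor cannot have influenced the affinity ratio. The chemists can use the standard thermodynamic treatment directly.

For each metal, ΔG° = −RT ln(Ka·c°), where Ka is the association constant and c° is 1 mol/L. The difference is ΔG°(Mg) − ΔG°(Ca) = −RT ln[Ka(Mg)/Ka(Ca)]. At 298 K, RT is 2.48 kJ/mol, so a threefold ratio corresponds to about −2.7 kJ/mol. Its resemblance to the size of the simulation error is a coincidence.

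They should estimate a confidence interval from the replicate values of ln Ka. If the interval for the difference excludes zero, they can report a modest, real preference for magnesium under the stated solution conditions.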